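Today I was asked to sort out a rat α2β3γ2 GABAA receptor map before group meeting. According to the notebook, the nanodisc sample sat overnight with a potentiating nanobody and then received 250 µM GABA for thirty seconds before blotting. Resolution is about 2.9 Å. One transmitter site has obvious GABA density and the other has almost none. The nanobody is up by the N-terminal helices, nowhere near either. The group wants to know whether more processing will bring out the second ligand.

Before I spend a week classifying particles, I should ask whether there is a second ligand to find. The receptor had all night with a protein that favors the agonist-bound state, then half a minute with agonist. A pocket could have closed overnight and stayed inaccessible. Processing can't recover GABA that never entered.

That gives me a specific prediction. I'll list all the nanobody's contacts, down to a residue or two on a helix. If it touches a β3, the blank pocket should be the one under that same subunit's loop C. The distance doesn't reassure me, since tilting a subunit could move a lid on its far side. If the blank belongs to an untouched β3, my idea is in trouble.

Next I need a fair comparison. I'll confirm that no symmetry was applied, remove any inherited ligands, and fix the threshold where the good site shows strong GABA. At that threshold, are the aromatic side chains around the blank site equally crisp? If they're smeared, further processing may be worthwhile after all.

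I'll also measure β3 tilt and loop C position against agonist-bound and antagonist-bound models, using silent-binder structures if we have them. I expect both lids to be down, which would tell me nothing about what is underneath.

My main request at the meeting will be new grids from the same batch, with GABA preincubated before the nanobody and the times written down. Two filled sites would support kinetic exclusion in the old sample. The same blank would send me toward competition, negative cooperativity or local resolution.

I also want washout recordings and nanobody binding with and without GABA. Rapid dissociation would weaken my explanation, whereas tighter binding in GABA wouldn't rule it out. I'll present this as a hypothesis with little precedent, leave the second site unmodeled, and say that low occupancy is still possible.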